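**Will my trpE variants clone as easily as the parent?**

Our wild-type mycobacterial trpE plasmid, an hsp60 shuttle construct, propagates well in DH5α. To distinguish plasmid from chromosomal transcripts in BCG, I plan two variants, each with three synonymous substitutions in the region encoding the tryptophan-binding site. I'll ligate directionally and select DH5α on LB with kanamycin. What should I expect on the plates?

**Best answer**

Edits at the regulatory site of a constitutively expressed enzyme give me pause, since an enzyme that escapes inhibition can harm the cloning strain. Feedback-resistant trpE behind hsp60 may give no correct DH5α clones at all, probably because of runaway activity, and is best introduced into mycobacteria as a ligation.

For that to happen, the protein must have lost its response to tryptophan. Your substitutions are synonymous, so both variants encode the same regulated enzyme that your cells already tolerate.

Expect plates much like those from a wild-type ligation. Miniprep a few colonies of each, sequence them, and electroporate the verified plasmids into BCG.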